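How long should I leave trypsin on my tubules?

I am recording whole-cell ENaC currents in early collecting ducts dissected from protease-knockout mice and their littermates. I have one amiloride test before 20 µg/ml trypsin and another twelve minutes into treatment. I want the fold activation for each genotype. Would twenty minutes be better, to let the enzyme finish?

Best answer: Go shorter. Activation typically peaks within 3–5 minutes and then falls, probably through channel degradation. Longer waits also accumulate the spontaneous current rise found in this segment.

Keep washing amiloride fully out and back in on a two-minute cycle. Divide the amiloride-sensitive current three minutes after trypsin arrives by that one minute before it arrives. From each ratio, subtract the average ratio of identically timed, mock-treated cells of the same segment and genotype. That difference is your corrected effect. Pilot the timing first, as it rests on one laboratory's experience.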